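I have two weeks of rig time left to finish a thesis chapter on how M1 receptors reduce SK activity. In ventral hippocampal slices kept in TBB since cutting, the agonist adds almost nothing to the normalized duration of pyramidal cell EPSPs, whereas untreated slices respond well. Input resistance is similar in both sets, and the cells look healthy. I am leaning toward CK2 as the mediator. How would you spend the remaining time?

A flat response can appear when TBB has already lengthened the EPSP through something other than SK. Normalized duration and input resistance both miss this, while the agonist may still be closing SK channels.

Not every lab sees this, so first check whether 30 minutes of TBB slows decay in apamin. Spend the rest on voltage-clamped SK tails in TBB and vehicle, recording baseline, agonist and finally 100 nM apamin. Calculate fractional inhibition as (I_baseline − I_agonist)/(I_baseline − I_apamin). Credit CK2 only if TBB shrinks that value toward zero.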